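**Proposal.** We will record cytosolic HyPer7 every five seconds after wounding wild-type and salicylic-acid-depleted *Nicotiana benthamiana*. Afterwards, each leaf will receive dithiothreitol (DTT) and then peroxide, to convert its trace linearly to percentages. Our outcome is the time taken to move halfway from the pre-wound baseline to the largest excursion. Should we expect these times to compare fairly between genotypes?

**Review.** Each leaf is normalised to a reference that its genotype could influence, which often creates spurious differences. Prolonged treatment with some inhibitors of the kinase AKT, for instance, depletes total AKT and so inflates the phosphorylated fraction.

Here DTT may well oxidise the sensor in depleted leaves, probably through peroxide production. That would raise their floor and understate oxidation. To mislead you, however, the error must reach your outcome, and yours is a time. Subtracting one constant and dividing by another transforms baseline, excursion and midpoint together, leaving the crossing in the same frame. DTT also arrives too late to affect the wound response.

Expect the same half-times as the raw ratios would give. Calibrate as proposed, interpolate each trace's midpoint crossing, and compare those times between genotypes.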